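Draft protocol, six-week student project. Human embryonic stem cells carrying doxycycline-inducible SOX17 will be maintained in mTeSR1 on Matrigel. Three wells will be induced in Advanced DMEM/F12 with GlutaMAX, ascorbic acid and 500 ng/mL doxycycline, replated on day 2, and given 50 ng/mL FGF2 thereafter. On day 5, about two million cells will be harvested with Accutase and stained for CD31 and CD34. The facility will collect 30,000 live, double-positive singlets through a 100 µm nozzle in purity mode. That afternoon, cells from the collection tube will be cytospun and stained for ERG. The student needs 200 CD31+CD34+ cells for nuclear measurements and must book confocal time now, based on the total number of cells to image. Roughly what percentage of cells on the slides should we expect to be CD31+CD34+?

The cells on these slides come from the collection tube, so we need the purity after sorting. Differentiation efficiency mainly determines whether we fill that tube, and 30,000 out of two million is only 1.5% before sorting losses. A poor induction could leave us short, but we would still be collecting cells from the double-positive gate.

The sorter only sees light in two channels, so we should ask what else could land in that gate. Dead cells bind antibodies nonspecifically, and a CD31-positive cell stuck to a CD34-positive cell looks double positive, but our live and singlet gates remove most of both. Purity mode also rejects droplets with an unwanted neighbour. Autofluorescence or spillover could matter if the positives were very dim, but nothing here suggests that, and the facility's routine gating controls address it. Accutase is generally gentle on these markers, and any loss of staining would chiefly reduce our yield.

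Could the population change between tube and slide? We spin the cells that afternoon, which leaves too little time for contaminants to overgrow or for the sorted cells to change identity. Cytospinning loses cells, but it would have to favour the rare contaminants very strongly to shift the percentage much, and we need fewer than 1% of those collected. The ERG stain reports a different protein, so a weakly stained nucleus would not by itself mean that a cell had been wrongly sorted.

We should therefore expect about 95% of the intact cells to be CD31+CD34+, with 90 to 99% a reasonable range. That is a typical value for this kind of sort, and I am fairly confident it applies here. Even at 90%, we would reach 200 after about 223 cells, so let's book enough confocal time to image 230.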